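A microbiologist might reasonably expect one growth medium to reveal which soil bacteria make the most siderophore, a secreted molecule that captures iron. However, the best carbon source varies among strains. On succinate alone, an outstanding producer can be scored as negative and thrown away.

Biochemists meet a similar difficulty when choosing how to power protein synthesis in yeast lysate. Fructose bisphosphate loses to creatine phosphate after gel filtration, but can beat it in unfiltered lysate, probably because filtration removes something that glycolysis requires. In each case, a uniform procedure sits closer to one candidate's needs than to another's.

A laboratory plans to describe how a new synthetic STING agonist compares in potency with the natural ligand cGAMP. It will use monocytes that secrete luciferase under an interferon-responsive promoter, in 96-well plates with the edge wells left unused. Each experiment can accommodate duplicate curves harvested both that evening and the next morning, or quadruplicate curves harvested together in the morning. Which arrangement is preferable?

The two agonists are the candidates, and harvest time is the counterpart of the medium or the filtration. With a reporter that builds up, an evening harvest favours the faster compound and a morning harvest the slower. Quadruplicates would sharpen the morning figure while concealing how far it applies, and the laboratory might publish a temporary gap as a fixed one. The parallels cannot identify the slower compound. Their remedy of comparing each candidate at its best also fails to transfer, since both EC50s in a ratio should come from the same time.

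The first arrangement is better, because STING potency ratios can change by tens of times within a day. Harvest at 8 and 24 hours, extend the dilutions to cover a 100-fold shift, and confirm that the early curves reach both plateaus. Separately, track STING phosphorylation for several hours at equally effective doses, such as each EC80. If independent experiments show the ratio changing, add harvests to see whether it levels off, and state the time beside every value.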